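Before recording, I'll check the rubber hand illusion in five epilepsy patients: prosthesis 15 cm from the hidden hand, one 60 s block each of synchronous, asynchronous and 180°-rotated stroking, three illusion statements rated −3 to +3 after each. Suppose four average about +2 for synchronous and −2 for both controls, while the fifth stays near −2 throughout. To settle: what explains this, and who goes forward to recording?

Let's go through what each piece does to the patient. The prosthesis supplies a plausible hand, and 15 cm is comfortably within the range at which the illusion works. Hiding the real hand removes competing visual evidence. Stroking supplies touch but also draws attention, which the asynchronous block does too. Rotation keeps the same object and surface in view while making the posture impossible. So neither being touched nor looking at a prosthesis explains high ratings in the synchronous block alone.

Next we have the statements, which can suggest an experience as well as measure it. Could our four simply be agreeable? General agreement would lift all three conditions, yet they reject both controls, giving a four-point gap on a scale spanning six. Expectation may contribute, but to explain everything it would have to generate that whole selective swing, and nothing here points to that.

Then we have the 60 s block. Could it be too short, or could the illusion carry over? Most susceptible people feel it within tens of seconds, and carryover would raise the control ratings, which are low. We might miss an unusually slow responder, but that person would be a poor candidate for recording in similar blocks anyway. For the fifth patient, impaired sensation or drowsiness could also flatten ratings, and ordinary bedside checks would show that. We don't need a special cause, though, since roughly a quarter to a third of healthy people report little or no illusion.

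We therefore read this as the ordinary rubber hand illusion in four patients, dependent on matched timing and a plausible posture, with the fifth most likely a non-responder. The four go forward to recording. We leave the fifth out of the main illusion experiment, report that exclusion, and frame the neural findings as applying to people who experience the illusion.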